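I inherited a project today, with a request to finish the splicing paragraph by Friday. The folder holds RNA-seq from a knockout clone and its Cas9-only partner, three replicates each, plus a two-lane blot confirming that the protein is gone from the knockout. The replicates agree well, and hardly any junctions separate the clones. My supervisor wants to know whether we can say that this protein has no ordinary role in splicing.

What does that claim need? Writing f for the spliced fraction at a given protein level, I need f(parental) − f(0). The folder gives me f(control) − f(0), and neither lane tells me whether those are equivalent. A clone could emerge from selection with a small share of the original protein, still visible and still doing its essential work. Then only the most sensitive junctions might move, and every replicate would repeat the same understatement. The evidence for this comes from a single line, so I cannot guess the odds.

My first job is therefore to thaw the parental cells. I'll grow everything together and read each available control against 100%, 50%, 25% and 12.5% parental lysate on one membrane, checking loading. Then I'll compute spliced/(spliced + unspliced) in the parent, the knockout and whichever controls match, including several known targets. Graded add-back can test dosage, and acute depletion can address adaptation.

For Friday, I can write: "We detected little difference between these clones. Regulation at parental protein levels remains untested."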